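Does an unlabelled product mean that nothing was made? Feed trypanosomes heavy-carbon acetate, and their total fatty acids stay at background, although acetate is going in. A large pool, partly scavenged from serum, probably dilutes it. Radioactive tracer reveals the synthesis. A bulk reading can stay flat while something substantial happens within it.

Keep that in mind for this proposal.

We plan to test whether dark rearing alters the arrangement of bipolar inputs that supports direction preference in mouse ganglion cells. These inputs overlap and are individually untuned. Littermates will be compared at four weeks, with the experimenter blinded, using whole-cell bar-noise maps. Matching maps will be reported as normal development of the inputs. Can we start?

The cell's current is our fatty acid pool, and any one input's spatial profile is the label, mixed with everything else that a bar excites. Dark rearing could rearrange those profiles while the maps look much the same, and we would pronounce the circuit normal. A cleaner signal, which rescues the tracer experiment, wouldn't separate our inputs.

So revise the plan first. Simulated inputs with identical timing achieve nearly the selectivity of a kinetic gradient by varying in size, orientation or surround, and the cell's map doesn't give them away. Whether rearing affects these properties is the open question.

In both groups, make glutamate imaging of individual inputs the primary measurement. Use small regions and 20 µm bars at several orientations. Estimate timing, width, elongation and surround, then compare their slopes along the preferred axis between groups, allowing for clustering by cell and animal.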